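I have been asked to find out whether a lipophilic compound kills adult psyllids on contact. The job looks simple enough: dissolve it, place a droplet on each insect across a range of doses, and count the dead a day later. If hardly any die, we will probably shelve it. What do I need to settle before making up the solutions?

The vehicle matters most, because plain solvent could make me shelve a working compound. VU041 gains more than tenfold in contact potency against adult Asian citrus psyllids with 0.01% Tween-80, and simply applying more can fail without it. That pairing is where the benefit is established, so I should check mine. I'll try a moderate and a high dose with and without Tween-80 in one cohort, each against its matching vehicle control. Unless it proves unnecessary or harms controls, 0.01% Tween-80 goes into every dose and control, and I won't write "inactive" on solvent-only evidence.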